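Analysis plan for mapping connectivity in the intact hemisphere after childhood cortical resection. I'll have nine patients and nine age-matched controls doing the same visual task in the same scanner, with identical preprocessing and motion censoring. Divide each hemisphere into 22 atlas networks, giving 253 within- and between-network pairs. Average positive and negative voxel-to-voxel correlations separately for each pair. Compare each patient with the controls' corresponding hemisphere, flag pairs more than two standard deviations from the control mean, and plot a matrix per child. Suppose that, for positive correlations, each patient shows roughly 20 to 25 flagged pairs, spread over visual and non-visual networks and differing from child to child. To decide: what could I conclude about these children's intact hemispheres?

Let's ask where the two-standard-deviation rule comes from. It suits a single, roughly normal measurement compared with a large reference population, whose mean and spread are known well. There it flags about 5% of healthy people. We have a mean and spread estimated from nine children, and we apply the rule 253 times per patient.

So what would a tenth healthy child look like? Their distance from the control mean, in control standard deviations, follows a t distribution with eight degrees of freedom, widened by the square root of 1 + 1/9. Our cutoff of 2 therefore corresponds to a t of about 1.90, which is exceeded in one direction or the other about 9.4% of the time. Across 253 pairs, we expect about 24 flags with no effect of surgery. Our 20 to 25 sit right on that figure.

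Could dependence between pairs rescue us? Pairs share networks, so flags will cluster and counts will vary more between children, but the expected count stays the same. Scatter across visual and non-visual networks, with a different pattern in each child, is also what ordinary individual variation produces. Identical scanning and preprocessing do not remove it.

The controls might look reassuringly clean if we scored them against their own mean and spread, but that comparison is unfair because each helps define the limits. Leaving each control out in turn is a better benchmark, and with only eight as reference we would expect about 26 flags each.

We therefore could not conclude that these hemispheres show widespread or individually distinctive reorganisation. The counts are what chance predicts, although they do not establish that connectivity is normal either. We should use Crawford-Howell single-case t tests with false discovery rate correction, and compare overall deviation between groups by permuting participant labels. Reliable maps for individual children will probably need a much larger control sample.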